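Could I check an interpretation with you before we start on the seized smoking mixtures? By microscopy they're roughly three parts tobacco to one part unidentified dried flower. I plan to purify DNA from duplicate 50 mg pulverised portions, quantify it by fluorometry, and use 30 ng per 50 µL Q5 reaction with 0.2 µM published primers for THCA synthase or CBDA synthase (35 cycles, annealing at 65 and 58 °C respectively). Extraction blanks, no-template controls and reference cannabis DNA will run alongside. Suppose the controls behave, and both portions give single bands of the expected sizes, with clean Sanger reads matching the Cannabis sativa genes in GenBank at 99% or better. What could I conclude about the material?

PCR picks out its target from a large background, and sequencing confirms what was copied. Could the tobacco swamp it? If DNA yield roughly follows mass, each reaction gets 7 or 8 ng from the flower, or thousands of genome copies if it's cannabis, which is ample. Besides, suppression would remove bands, and you have them. Hops has related genes, but neither those nor stray tobacco products would give clean 99% matches to the cannabis synthases. So, with agreeing duplicates and clean blanks, you could conclude that the mixtures contain Cannabis sativa material. If you also need to report THC content, that is a separate chemical measurement.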